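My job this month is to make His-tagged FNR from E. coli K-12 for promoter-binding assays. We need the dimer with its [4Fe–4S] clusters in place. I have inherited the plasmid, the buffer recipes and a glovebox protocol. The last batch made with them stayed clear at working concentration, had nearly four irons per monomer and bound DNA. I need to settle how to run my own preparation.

Is there any reason to leave the box? I would consider air for an untested protein, or one like tagged mouse ISCA1, which can precipitate anaerobically but retain its cluster on the bench. Even there, labs get mixed outcomes and I'd have to check. Our FNR already comes out soluble, loaded and active, and oxygen is known to break down its cluster. An aerobic trial would only waste cells. I'll follow the inherited protocol, verify the spectrum and the iron and sulfide content, and set up binding reactions anaerobically.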